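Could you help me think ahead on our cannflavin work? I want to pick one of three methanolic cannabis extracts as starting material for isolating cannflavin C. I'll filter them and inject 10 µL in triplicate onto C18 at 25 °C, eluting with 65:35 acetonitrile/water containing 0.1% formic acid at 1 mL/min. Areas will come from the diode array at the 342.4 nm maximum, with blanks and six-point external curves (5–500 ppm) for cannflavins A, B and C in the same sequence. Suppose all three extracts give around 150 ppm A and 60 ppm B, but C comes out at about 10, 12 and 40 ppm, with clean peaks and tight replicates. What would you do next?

Cannflavin C is the deciding figure, since A and B are the same in all three extracts. The third has roughly three to four times as much, and even the 10 and 12 ppm values lie within your calibration range.

Could a wavelength error of a few nanometres or a slightly mismixed eluent mislead you? Either can shift peak areas a little, but the absorption band is broad near its maximum, and your cannflavin C standards run under the same conditions in the same sequence, so the shift cancels. Any remainder would affect all three extracts alike and could not turn 12 ppm into 40.

The third extract also gives you the easier purification. C makes up about 16% of its three measured cannflavins, against about 5% in the others. At 40 ppm, each litre of the solution you assayed holds about 40 mg of C before purification losses, which tells you how much to process.

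Take the third extract, concentrate it, and move on to preparative C18 separation, collecting the cannflavin C peak at about 342 nm.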